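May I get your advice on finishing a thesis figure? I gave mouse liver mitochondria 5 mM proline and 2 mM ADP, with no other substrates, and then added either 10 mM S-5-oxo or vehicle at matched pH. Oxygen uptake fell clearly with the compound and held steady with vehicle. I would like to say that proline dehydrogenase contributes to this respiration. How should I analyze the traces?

Compare each treated run with its paired vehicle run, and draw the conclusion you intended. S-5-oxo misleads when its lack of effect in kidney mitochondria is taken to exclude proline dehydrogenase, and that situation calls for tetrahydro-2-furoic acid. Yours are from mouse liver, where this dose works, and they responded.

Calculate percent inhibition as 100 × (1 − treated rate / vehicle rate), using steady rates per milligram of protein. Plot one value per animal, with the mean and spread. You have no need to switch inhibitors for this claim.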